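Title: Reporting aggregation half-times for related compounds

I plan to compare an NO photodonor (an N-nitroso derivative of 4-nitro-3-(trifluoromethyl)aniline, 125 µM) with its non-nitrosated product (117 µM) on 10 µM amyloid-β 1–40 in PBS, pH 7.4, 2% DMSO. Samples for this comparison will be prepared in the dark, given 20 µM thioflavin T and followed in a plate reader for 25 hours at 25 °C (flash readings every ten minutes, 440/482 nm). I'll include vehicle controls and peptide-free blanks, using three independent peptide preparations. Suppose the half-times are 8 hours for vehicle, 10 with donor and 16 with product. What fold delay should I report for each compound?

Consider what a donor molecule experiences in your plate. It is mixed in darkness, then sits in neutral buffer at 25 °C, where this kind of nitrosamine should be stable. Every ten minutes it receives brief flashes at 440 nm, where it absorbs weakly. Could those 150 or so readings release enough NO to make the product responsible for its delay? Assuming a roughly linear dose response, a two-hour delay would require about 30 µM product, or a quarter of the donor converted early in the run. The flashes add up to seconds of weakly absorbed light at most, so the donor should remain essentially intact.

The yellow product does absorb some excitation light and may dim the thioflavin T signal. However, its concentration stays steady, so it scales the curve by a roughly constant factor without moving the midpoint. Take each half-time from that curve's own baseline and plateau, and avoid reading a lower plateau as fewer fibrils.

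Report a 1.25-fold increase in half-time for the donor at 125 µM (10/8, two hours longer) and a 2.0-fold increase for the product at 117 µM (16/8, eight hours longer), both relative to vehicle and without deliberate photoactivation.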